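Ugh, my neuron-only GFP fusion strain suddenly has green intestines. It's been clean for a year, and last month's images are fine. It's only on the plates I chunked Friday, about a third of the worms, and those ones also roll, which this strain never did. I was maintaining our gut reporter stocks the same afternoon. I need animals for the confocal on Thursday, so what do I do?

You almost certainly carried over some gut reporter worms on Friday. Rolling and green intestines appearing together fit a reporter with a rol-6 marker, so check whether one of those stocks rolls. Your original strain should be fine.

- Go back to a plate from before Friday, even a starved one. Check that it has no rollers or green guts, then move worms to fresh food today. At 20°C, starved L1s need about two days to reach L4, and dauers about a day or less.
- If you only have the mixed plates, single about ten nonrolling hermaphrodites with the right neuronal pattern and no gut GFP. Choose L4s, which won't have mated, and check their progeny, since nonrollers can be gut reporter animals that lost their array.
- If there isn't time for another generation, pick larvae that will be the right age on Thursday and confirm the neuronal pattern in each. Avoid plates with males, since cross progeny could carry only one copy of your fusion.

Thaw a frozen stock as backup if there's no clean plate, and discard the mixed plates once you've recovered the line. Check the other stocks you handled that afternoon too, and flame the spatula between chunks, with only one strain open at a time.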